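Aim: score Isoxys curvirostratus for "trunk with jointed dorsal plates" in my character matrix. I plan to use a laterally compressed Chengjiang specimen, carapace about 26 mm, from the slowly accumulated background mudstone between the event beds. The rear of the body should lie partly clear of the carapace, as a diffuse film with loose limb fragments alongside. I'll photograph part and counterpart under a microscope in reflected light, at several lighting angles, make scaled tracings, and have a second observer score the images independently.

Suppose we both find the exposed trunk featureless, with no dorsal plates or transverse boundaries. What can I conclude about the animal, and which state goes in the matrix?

An absence can be scored only if the structure would have been preserved and visible had it existed. The main difficulty here is decay. Chengjiang's best soft-tissue fossils come from rapidly deposited event beds, whereas carcasses in slowly accumulated background mudstone lay exposed for longer before burial. A diffuse trunk with detached limb fragments points to just such a history, or possibly to moult remains. Thin trunk plates and their boundaries could disappear while the tougher carapace survived, so a good carapace does not vouch for the trunk. Decay sufficient to break up the limbs is quite sufficient to erase the character being scored.

Visibility is a lesser concern. Lateral compression, partial cover by the carapace and the path of the split could all hide the dorsal margin. Examining part and counterpart under varied lighting helps with faint relief, but cannot recover lost anatomy. Agreement between observers likewise establishes only that the film is featureless, which is expected whether the living trunk had plates or not.

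The supportable conclusion is that no dorsal plates are discernible in this poorly preserved specimen, leaving their presence in the animal undetermined. On this evidence the matrix entry should be "?", with a preservation note. Scoring "absent" could pull the species artificially towards the arthropod stem. That state would require articulated event-bed specimens with a sharply outlined, exposed dorsal trunk, in which comparably delicate features, such as attached limbs and their fine divisions, survive while plates are consistently lacking.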